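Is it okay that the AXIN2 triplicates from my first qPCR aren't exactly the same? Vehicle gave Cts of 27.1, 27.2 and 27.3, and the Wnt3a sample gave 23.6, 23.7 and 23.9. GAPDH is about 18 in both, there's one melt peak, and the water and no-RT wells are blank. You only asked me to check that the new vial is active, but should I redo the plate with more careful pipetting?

Yes, that's completely fine, and there's no need to redo the plate. Your triplicates span 0.2 and 0.3 cycles, which is good pipetting. Technical replicates are almost never identical, and the usual rule of thumb is that they should fall within about 0.5 cycles of each other.

The vial is clearly active:

- AXIN2 averages 27.2 with vehicle and 23.7 with Wnt3a, so it comes up about 3.5 cycles earlier after treatment, far more than the scatter between wells.
- GAPDH is about 18 in both, so different amounts of cDNA don't explain the shift.
- Each cycle is roughly a doubling, so the induction is 2 to the power of 3.5, or about 11-fold.
- The single melt peak supports one product, and the blank water and no-RT wells show no sign of contamination or genomic DNA signal.

For your notebook, use the exact GAPDH values. Subtract mean GAPDH Ct from mean AXIN2 Ct for each sample to get ΔCt, then subtract the vehicle ΔCt from the Wnt3a ΔCt to get ΔΔCt. The fold change is 2 to the power of minus ΔΔCt.

These triplicates measure the same cDNA, so they count as one biological experiment. That's enough for checking a vial, though for a figure you'd want at least three separately treated cultures.

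Record the lot number, dose and treatment time so we can compare the next vial with this one. If it isn't aliquoted yet, freeze single-use portions as the datasheet directs, since repeated thawing costs Wnt3a activity. Then go ahead and use it.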